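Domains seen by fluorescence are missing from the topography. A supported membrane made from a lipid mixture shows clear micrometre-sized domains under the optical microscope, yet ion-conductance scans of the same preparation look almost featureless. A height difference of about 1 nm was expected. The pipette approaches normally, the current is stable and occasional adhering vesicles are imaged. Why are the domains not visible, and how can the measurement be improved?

Most likely the 1 nm step is buried in height noise, since vesicles are much easier targets. Work through these in order:

1. Reduce noise until line roughness is below about 0.3 nm. Scan 5 to 10 µm slowly, use a 1 to 2% current drop and average repeats. Flatten using only one phase, because line fitting can erase domains.
2. Check for charge contrast cancelling the step, especially with charged lipids. Charge shifts the pipette's stopping distance, even in 150 mM salt. Scan at +100 and −100 mV and subtract the images to reveal differently charged domains. Averaging them won't reliably give the true step, so use AFM for that.
3. Confirm by fluorescence that the scanned area contains domains at the scanning temperature, ideally with a boundary under the pipette.

If nothing emerges, use AFM in liquid to check the step, which may be smaller than expected.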